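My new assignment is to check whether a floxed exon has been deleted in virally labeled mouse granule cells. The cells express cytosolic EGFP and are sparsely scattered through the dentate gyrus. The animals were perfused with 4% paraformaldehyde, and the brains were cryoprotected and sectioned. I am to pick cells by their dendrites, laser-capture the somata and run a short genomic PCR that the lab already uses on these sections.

Do I need a different reporter? Soluble EGFP disappears when unfixed sections thaw and air-dry, apparently leaking through damaged membranes. That is when selecting by dendrites calls for a transmembrane fusion such as ChR2-YFP. These brains were fixed before freezing, however, so the EGFP is already crosslinked in place throughout the cell. The existing label suits the job. I will find isolated green cells, confirm their dendritic shape, capture the somata and run our usual PCR, with unlabeled neighbors collected separately for comparison.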